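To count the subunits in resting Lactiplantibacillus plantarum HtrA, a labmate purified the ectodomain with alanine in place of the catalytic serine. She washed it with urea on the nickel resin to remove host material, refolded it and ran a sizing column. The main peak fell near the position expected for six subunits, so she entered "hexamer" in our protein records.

That entry describes only the mutant. Urea can remove peptides, but it leaves the substitution, which may itself shift an HtrA from monomer to hexamer. Evidence across the family is sparse, so she should check directly.

She should natively purify an otherwise identical wild type, confirm that it is uncleaved and digests casein, and size both proteins at equal concentrations without substrate. The wild-type result belongs in the records. Inactivation may be unnecessary for purification, and a monomer would be reasonable for a Gram-positive ectodomain despite the family's reputation for trimers.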